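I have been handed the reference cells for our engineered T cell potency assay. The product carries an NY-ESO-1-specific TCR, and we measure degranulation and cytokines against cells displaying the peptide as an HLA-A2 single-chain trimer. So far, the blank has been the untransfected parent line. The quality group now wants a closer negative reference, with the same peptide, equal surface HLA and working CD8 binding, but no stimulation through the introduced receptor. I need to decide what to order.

My first thought is K66A, since it disrupts so many A2-restricted receptors. But a hotspot mapped with other peptides may matter much less here, and T cells can respond well to a weakened ligand. K66A can also reduce how much trimer reaches the surface, tether or no tether. I could end up banking a negative reference that is both stimulatory and too dim.

V152E is the better lead. This α2-helix change can abolish recognition where other helix substitutions leave activity, and it can do so for unrelated TCRs. Its record is short, though, so I must test it against our product.

First, I will change valine 152 to glutamate, counting from the mature heavy chain and ignoring the leader, peptide, linkers and β2-microglobulin. I can afford a few other helix mutants alongside it. All must carry NY-ESO-1, because a peptide that never stimulated cannot reveal lost recognition.

Next, I will transfect them transiently, add product cells for about three hours, and stain for CD107a, IFN-γ and TNF. A candidate survives only if every readout falls to the untransfected background.

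Then I will repeat the assay with bright stable clones matched to wild type for HLA-A2. If I verify peptide display with a TCR-like antibody, I will include an irrelevant-peptide trimer to catch cross-reaction at high density.

Finally, I will put the mutation into a nonstimulatory trimer and coexpress it with a little wild-type agonist. With CD8-dependent responders, it should raise the response above agonist alone. D227K/T228A would be no shortcut, since it removes CD8 binding and can stimulate again when neighbouring HLA-A2 supplies it.

In the qualification file, I will note that activation assays do not prove absent binding, that residue 152 may affect peptide conformation, and that the mutant can still boost an agonist on the same cell.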